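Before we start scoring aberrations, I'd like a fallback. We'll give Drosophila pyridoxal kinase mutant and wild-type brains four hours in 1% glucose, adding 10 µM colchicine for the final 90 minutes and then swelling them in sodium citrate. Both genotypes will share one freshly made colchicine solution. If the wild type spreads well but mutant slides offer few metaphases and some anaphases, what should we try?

A spoiled stock is the usual suspect, but it couldn't explain good wild-type arrest from the same fresh solution.

You would have one procedure succeeding in controls and faltering in the experimental material. The state being investigated can itself make cells resistant to a routine treatment, and repeating that treatment more carefully won't make the groups alike.

Your mutation and glucose together do this. About two in five mitotic cells retain spindles under your conditions, and some proceed to anaphase. The suspected cause is stabilization linked to loss of tubulin's terminal tyrosine. Blaming poor cell division would miss a failure of arrest.

Try 1.7 mM tyrosine, present in both genotypes' medium from the first minute, and leave the colchicine alone, as higher doses and longer exposures are untested. Dissolve 0.31 mg/mL directly in warm saline, then cool it before adding serum. Expect tubulin staining to show about half as much resistance. Breakage isn't detectably changed, so any counts made without tyrosine remain usable. Don't substitute pyridoxal phosphate, which would improve your arrest while suppressing the aberrations you want to count.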